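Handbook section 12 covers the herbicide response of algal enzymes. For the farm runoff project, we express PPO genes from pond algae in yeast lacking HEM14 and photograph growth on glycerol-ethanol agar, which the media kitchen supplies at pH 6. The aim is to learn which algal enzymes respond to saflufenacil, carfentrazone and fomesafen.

Saflufenacil is a weak acid and only about 2.5% uncharged at pH 6, which probably limits its uptake.

1. Try it at 500 µM and pH 3, but carfentrazone at 100 µM and pH 6, because acidity shifts their activity in opposite directions.
2. Adjust each dose twofold until yeast carrying a known sensitive PPO barely grows. These starting points are unproven for algal enzymes, and hundreds of times the IC50 may be needed.
3. If that reference grows at both pH values, as it may with fomesafen, assay the enzymes directly, because growth then cannot demonstrate insensitivity.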